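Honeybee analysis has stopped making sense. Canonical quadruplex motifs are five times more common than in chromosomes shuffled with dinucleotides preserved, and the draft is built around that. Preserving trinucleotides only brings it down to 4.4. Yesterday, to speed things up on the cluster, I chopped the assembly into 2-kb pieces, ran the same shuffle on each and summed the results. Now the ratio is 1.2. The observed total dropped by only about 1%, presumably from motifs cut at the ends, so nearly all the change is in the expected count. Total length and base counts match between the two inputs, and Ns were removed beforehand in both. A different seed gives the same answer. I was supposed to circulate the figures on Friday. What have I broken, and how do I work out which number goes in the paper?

You probably haven't broken anything. Chopping changed the null model. Shuffling a whole chromosome spreads its G and C evenly, whereas shuffling 2-kb pieces keeps GC-rich regions GC-rich. The honeybee genome is AT-rich but very uneven in composition, and motif probability rises steeply with G content, so the richer pieces contribute far more expected motifs than the poorer ones lose. Preserving trinucleotides across a chromosome doesn't retain that regional structure.

To confirm it, take a chromosome you've already shuffled whole, chop it into 2-kb pieces and run those through the new pipeline. The count should barely change, because the regional variation is already gone. If it jumps about fourfold, look for a bug, such as summing replicates rather than averaging them or using different scan settings. Also plot observed and expected counts against GC for the real pieces. Both should climb together, with most motifs in the GC-rich tail.

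Then run windows of 0.5, 1, 2, 5, 20 and 100 kb, using one chromosome if the cluster is busy. Shuffle within windows and rejoin them in order before scanning, which keeps the observed count fixed. Ten shuffles per size will show the trend, and 100 will do for the main estimate. Get its confidence interval by bootstrapping large genomic blocks. Very small windows can absorb real enrichment, because the motifs themselves supply much of the G, so look for a range where the ratio is fairly stable.

If the control passes, I'd lead with the local result, state the window size, and show the whole curve, including the fivefold value. The draft's claim then becomes that most of the apparent excess is explained by local composition. The remaining 20% may be real, so check whether it survives excluding simple repeats and whether it concentrates near promoters. For Friday, circulate the window curve and GC plot, and tell your coauthors that the headline has changed.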